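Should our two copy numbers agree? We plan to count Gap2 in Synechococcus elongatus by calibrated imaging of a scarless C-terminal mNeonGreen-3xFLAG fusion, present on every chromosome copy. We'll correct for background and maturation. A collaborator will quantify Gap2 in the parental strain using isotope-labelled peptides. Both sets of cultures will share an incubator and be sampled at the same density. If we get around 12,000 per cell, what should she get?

Best answer: With a polyploid organism people usually ask about leftover untagged alleles, but your strain is fully segregated.

Notice instead that you're changing the specimen along with the method. Whenever one assay requires altering its target, two accurate assays can disagree, because the alteration may affect how much target there is.

Your microscope sees the fusion, whereas her spectrometer sees native Gap2. In S. elongatus this tag generally seems to lower protein levels, and core carbon fixation enzymes aren't spared. Breakdown of the fusion is one unproven explanation. You could waste weeks hunting for a calibration fault behind a real difference.

Expect the tagged cells to contain about half as much, so my prediction for her is 24,000. Something like 18,000 to 29,000 would be unsurprising, and since few proteins have been examined, allow for a wider spread, including no difference.

Send her the tagged strain too, with about four matched cultures of each. She should compare native peptides found in both forms, scaled to the whole proteome. Divide your imaging count by the resulting tagged-to-parent ratio, and compare that corrected number with her absolute one.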